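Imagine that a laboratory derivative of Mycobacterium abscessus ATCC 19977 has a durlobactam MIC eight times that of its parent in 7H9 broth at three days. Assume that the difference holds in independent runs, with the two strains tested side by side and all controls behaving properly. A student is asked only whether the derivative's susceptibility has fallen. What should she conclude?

1. Most people would first divide one broth MIC by the other and compare the ratio with normal assay variation. Is that appropriate here?

It is. A single twofold step can be noise, but eightfold is three steps, and the difference repeats. It comfortably exceeds a fourfold working threshold.

2. When would a broth comparison be insufficient?

It would be insufficient if the MIC were unchanged or merely doubled. In this background, loss of PonA1 gives just such a result in 7H9 at three days, despite a rise of more than sixteenfold on 7H10 agar at five days. Agar dilution is then needed before resistance can be dismissed.

3. Does this student need an agar test before answering?

She does not. The danger with broth is a missed increase, and her assay has already found one. She need not identify the gene or predict treatment response to answer the question asked. She should report that susceptibility has fallen, with a reproducible eightfold MIC rise in 7H9 broth at three days.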